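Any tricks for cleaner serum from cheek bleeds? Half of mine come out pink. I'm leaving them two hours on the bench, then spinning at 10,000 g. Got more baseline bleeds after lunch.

Pink means haemolysis, most likely from collection. Use a 4 or 5 mm lancet, make one firm puncture, and let drops fall straight into the tube. Avoid squeezing the cheek or scraping blood off the fur, and keep the site free of wet alcohol.

This afternoon, let them clot upright and undisturbed for 30 to 60 minutes, then spin at 2,000 g for 10 minutes. Draw off the serum without touching the clot, and respin if red cells carry over. If you have gel separator microtubes, they make small volumes easier to recover cleanly, spun at the manufacturer's speed.

Note which bleeds were slow, since if those turn pink, collection is your culprit. Keep the earlier samples, as slightly pink serum is usually fine for antibody ELISAs.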